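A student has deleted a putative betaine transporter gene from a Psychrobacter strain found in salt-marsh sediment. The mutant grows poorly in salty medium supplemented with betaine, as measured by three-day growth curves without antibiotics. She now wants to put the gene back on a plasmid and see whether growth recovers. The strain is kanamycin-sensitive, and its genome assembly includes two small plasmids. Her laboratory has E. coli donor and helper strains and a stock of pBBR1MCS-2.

**1. Which vector should she start with, and why?**

She should start with a shuttle containing a native Psychrobacter replicon, an E. coli origin, a usable marker and an origin of transfer. One option is pPS-BR, which can be delivered by triparental mating. The replicon matters most, because pBBR1MCS-2 can fail to replicate in Psychrobacter, and better mating cannot rescue a plasmid that is never copied. ColE1 vectors are not a dependable fallback.

If she cannot obtain a shuttle, she can amplify a Psychrobacter plasmid's replication gene with its promoter and origin, then insert this module into pBBR1MCS-2 without disrupting its functions. She should avoid close relatives of her two resident plasmids, which may be incompatible. For a large insert, a replicon from a large plasmid is worth considering, although its advantage is unproven.

**2. How can she learn whether her existing stock would have been enough?**

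She must try it in the mutant. The evidence for failure is preliminary, outcomes vary among laboratories, and the plain vector supports complementation in at least one strain. Before cloning, she should transfer the empty plain and shuttle versions in parallel and divide each transconjugant count by its recipient count. If only the shuttle yields colonies, replication is the likely barrier. If neither does, she should mate the same donors with a known permissive host to verify transfer, then examine selection, restriction barriers and other replicons.

**3. What remains to be done once colonies appear?**

She should purify several and recover intact plasmid, since resistance alone does not demonstrate replication. Next, she should grow them unselected for three days, plate without antibiotic, and patch colonies onto selective agar. Retention equals resistant colonies divided by colonies tested. Heavy loss could make the correct gene appear unable to restore growth. Once a backbone passes, she can clone the transporter gene and compare the complemented mutant with the wild type and an empty-vector control.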